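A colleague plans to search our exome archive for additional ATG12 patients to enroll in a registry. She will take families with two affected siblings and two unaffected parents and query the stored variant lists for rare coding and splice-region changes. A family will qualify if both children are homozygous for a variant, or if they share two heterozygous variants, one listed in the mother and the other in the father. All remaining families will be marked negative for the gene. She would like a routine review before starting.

Pull families on the children's genotypes alone, and determine inheritance once they are on the list. An ATG12 splice-region variant can be called correctly in affected siblings and yet be absent from their carrier parent's exome calls. This is a known failure in the very gene being sought, and the proposed query would mark such a family negative.

The homozygous search can stay. For the other branch, retrieve every sibling pair sharing two or more heterozygous ATG12 variants with allele frequencies below 0.01, still including splice regions. A gap in a parent's file cannot remove a family from this selection.

Next, record which parent has a call for each variant. Where neither does, hold the family open and examine the mother's and father's reads at that position. This is a practical way to look for an allele the list omitted, though segregation should be confirmed by Sanger sequencing. Suspected effects on splicing need an RNA test.

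I approve the search once the parental condition is moved from selection to follow-up.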